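Counting lateral roots is meant to show how a treatment alters branching. When Arabidopsis seedlings are moved onto the inhibitor fluridone, however, branches increase on the existing root and decrease on later growth. The total may hardly shift, so the zones are counted apart.

Likewise, kidney cells lacking Rac1 overactivate the contraction regulator RhoA only just before division. Cells at other stages dilute the excess unless cultures are synchronized. In each case, one number merges parts that behave differently.

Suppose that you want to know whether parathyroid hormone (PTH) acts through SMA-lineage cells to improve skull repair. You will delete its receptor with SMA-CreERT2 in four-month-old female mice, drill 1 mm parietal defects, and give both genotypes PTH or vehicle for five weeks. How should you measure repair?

Several tissues build the repair, and the deletion reaches only some. Adding them together would shrink its apparent effect.

| Case | Part of interest | What hides it |
|---|---|---|
| Root | Existing root | Opposite response in later growth |
| Culture | Cells about to divide | Cells at other stages |
| Skull | Outer and edge bone | Dural and old bone |

A total could wrongly suggest that these cells don't need the receptor. The skull suffers dilution, like the culture, but its parts are separated by position, like the root's.

**What to do:** About 60% of new bone forms on the dural surface, which SMA-CreERT2 largely misses, so keep pooled microCT secondary. Map recombination in injured reporters given your deletion schedule of tamoxifen. Cut central sagittal sections, including 0.5 mm of flanking bone. Trace new bone above the old outer cortex, beyond the cut edge and beneath the inner cortex. Average each area per mouse, and test the genotype-by-treatment interaction in the labelled compartments.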